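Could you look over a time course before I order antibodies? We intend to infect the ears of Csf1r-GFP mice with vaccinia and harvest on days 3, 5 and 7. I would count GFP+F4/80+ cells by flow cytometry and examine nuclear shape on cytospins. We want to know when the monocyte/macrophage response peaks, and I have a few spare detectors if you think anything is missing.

Use those detectors for Ly6G and Ly6C first. With at least one vaccinia strain, Ly6G+ cells in the ear carry both GFP and F4/80 on day 5. They accumulate behind the monocytes and become the largest GFP+ population after day 7, so your curve would blend two responses. Cytospins would give false reassurance, as Ly6G-enriched preparations appear largely mononuclear.

Here is the plan I would follow.

1. Gate live CD11b+ singlets that lack CD19, CD90 and NK1.1.
2. Divide them into Ly6C+Ly6G- monocytes and Ly6C+Ly6G+ cells, using clone 1A8 for Ly6G.
3. Read GFP and F4/80 within each subset. Avoid making GFP the entry gate, because reporter-negative CD11b+ cells also build up from day 7.
4. Add harvests in the second week, such as days 9 and 12, to capture the changeover.
5. Plot each subset as cells per ear. Name the Ly6G+ cells by their markers, since it is unsettled whether they are neutrophils or another cell type.

Order the extra antibodies, and take your monocyte peak from the Ly6C+Ly6G- curve.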